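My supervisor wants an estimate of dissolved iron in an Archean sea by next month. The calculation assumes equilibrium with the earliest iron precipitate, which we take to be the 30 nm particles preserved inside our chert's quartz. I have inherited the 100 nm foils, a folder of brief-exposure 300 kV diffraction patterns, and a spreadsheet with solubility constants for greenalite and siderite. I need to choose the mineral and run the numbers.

My estimate depends on that mineral name, and these patterns can't safely supply it. Brief exposures left the quartz crystalline, so even after deleting its reflections I'd be fitting double diffraction.

I'll reload the foils and irradiate each selected area with an unfocused beam until quartz, which amorphizes sooner than either mineral, shows just a halo. With no established dose, I'll rehearse on a surplus particle and check that its reflections survive unmoved. Then I'll record and index again. Greenalite's constant enters my calculation only if edge-on particles show 7.2 Å layering together with the superlattice near 23 Å.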